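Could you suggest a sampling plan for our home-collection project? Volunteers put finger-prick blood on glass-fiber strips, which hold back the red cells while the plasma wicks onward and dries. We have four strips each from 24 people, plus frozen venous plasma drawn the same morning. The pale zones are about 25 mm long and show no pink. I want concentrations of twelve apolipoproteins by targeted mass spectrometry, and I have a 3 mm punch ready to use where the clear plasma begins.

Put the punch away. The first 5 mm past the red cells can yield nearly twice as much protein per area as the rest, however clean it looks, so your apolipoproteins would read high.

Cut across each strip at 5 and 20 mm from the red-cell edge and extract the entire piece between the cuts. Recovery still slopes gently downward there, so hold those positions fixed. These distances rest on limited evidence. Confirm them first by analyzing consecutive 5 mm sections from three strips each of at least two volunteers, looking for where unnormalized recovery per area levels off.

Estimate plasma volume as area times a µL/cm² factor calibrated against your venous samples. Next, plot each protein's relative deviation from its replicate mean. If a strip's proteins move together, multiply its responses by (mean total protein across strips / that strip's total protein). Save the raw values, since this scaling can erase real differences between volunteers.

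Finally, require a coefficient of variation below 20% for each apolipoprotein, and inspect its strip-to-venous ratio across several people.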